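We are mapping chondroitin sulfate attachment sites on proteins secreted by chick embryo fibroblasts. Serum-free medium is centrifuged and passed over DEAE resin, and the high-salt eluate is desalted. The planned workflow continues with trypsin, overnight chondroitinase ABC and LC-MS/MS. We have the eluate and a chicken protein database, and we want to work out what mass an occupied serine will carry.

The mass follows from what reaches the enzyme. DEAE binds polyanions, so nucleic acids in the medium concentrate alongside chondroitin sulfate. They inhibit chondroitinase ABC, which can leave chains unfinished even overnight.

Complete digestion leaves an unsaturated hexasaccharide of 993.2809 Da. Each uncleaved disaccharide adds 379.1115 Da, and each sulfate adds 79.9568 Da. With n extra disaccharides and s sulfates, serine therefore gains 993.2809 + 379.1115n + 79.9568s Da. Under inhibition, the octasaccharide (n = 1) can predominate, and a hexasaccharide search misses it without warning.

Two actions follow. First, remove the inhibitor. Incubate the desalted eluate with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Heat-inactivate and wash out the fragments by ultrafiltration before adding chondroitinase. Second, search n from zero to four, allowing sulfates and sialic acid (291.0954 Da).

Evidence across cell types is thin, so compare treated and untreated aliquots. A shift toward hexasaccharides after treatment indicates that nucleic acids were limiting your digest.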